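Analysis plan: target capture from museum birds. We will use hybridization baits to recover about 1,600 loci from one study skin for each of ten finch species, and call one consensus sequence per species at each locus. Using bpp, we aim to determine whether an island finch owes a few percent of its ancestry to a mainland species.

Capture still yields single sequences. With such sampling in Drosophila coding data, decisive verdicts on a weak event change with the species and other events included, so we will not trust a finch triplet alone. Using half the loci, chosen randomly, and unchanging priors, we will fit three, about five and ten species, the larger sets with and without other major events. This tests stability and cannot certify the answer. Discordant or indecisive results will be declared unresolved. We will assert introgression only if all Bayes factors exceed 100 and the remaining loci agree.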